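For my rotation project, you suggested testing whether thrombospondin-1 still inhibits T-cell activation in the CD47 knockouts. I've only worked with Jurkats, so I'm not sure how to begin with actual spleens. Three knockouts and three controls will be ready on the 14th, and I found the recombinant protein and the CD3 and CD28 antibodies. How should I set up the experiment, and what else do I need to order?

Isolate untouched T cells from all six spleens on the same day and stimulate each prep with and without thrombospondin-1. Practice on a spare wild-type spleen first, confirming that your protein inhibits activation.

- On the 13th, coat flat-bottom 96-well plates with anti-CD3 at 1 and 3 µg/mL overnight at 4°C, since strong stimulation can mask inhibition. Wash before use.
- Mash each spleen through a 70 µm strainer into cold PBS with 2% serum, then follow the isolation kit. Expect roughly 10 million T cells or more.
- Check every prep for CD3, CD4, CD8 and NK1.1. Immature NK cells can escape pan-T kits, and CD47 knockouts tend to have more. If carryover differs, consider NK1.1 depletion or sorting for both groups.
- Plate 100,000 T cells, correcting for CD3 purity, in 200 µL, in triplicate, with 1 µg/mL anti-CD28. Preincubate for 30 minutes with vehicle or 0.2, 1 or 5 µg/mL thrombospondin-1, leaving it in. Include unstimulated wells.
- At 24 hours, freeze supernatants for IL-2 and stain for CD69 and CD25, gating on NK1.1-negative CD4 and CD8 cells.

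Order a mouse pan-T negative selection kit, its magnet and any columns, strainers, a mouse IL-2 ELISA, viability dye, Fc block, and fluorescent antibodies against CD3, CD4, CD8, NK1.1 (assuming C57BL/6 mice), CD25, CD69 and CD47. Your RPMI with 10% serum also needs 50 µM 2-mercaptoethanol. Check that the stimulating antibodies are azide-free and anti-mouse, typically 145-2C11 and 37.51, because Jurkat antibodies won't work.

Calculate inhibition against each mouse's own vehicle wells, counting mice as replicates. Inhibition in controls that disappears in knockouts supports CD47 dependence.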